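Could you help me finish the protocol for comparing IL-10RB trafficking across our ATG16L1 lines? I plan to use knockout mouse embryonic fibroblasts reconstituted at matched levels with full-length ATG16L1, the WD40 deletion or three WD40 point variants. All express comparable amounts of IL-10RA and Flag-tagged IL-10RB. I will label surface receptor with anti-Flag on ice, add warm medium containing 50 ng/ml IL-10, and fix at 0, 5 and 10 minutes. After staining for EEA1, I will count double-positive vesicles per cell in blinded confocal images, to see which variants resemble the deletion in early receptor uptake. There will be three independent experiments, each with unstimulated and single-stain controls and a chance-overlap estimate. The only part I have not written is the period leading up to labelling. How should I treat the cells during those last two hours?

Two hours before a cytokine pulse is where people usually put a serum starvation, so think about what that would buy you. Its purpose is to remove background stimulation. Any IL-10 in medium with 10 percent serum is likely to be at picograms to tens of picograms per milliliter, and it is bovine. You are adding 50,000 picograms per milliliter, probably at least a thousand times more. Serum growth factors would matter if you were measuring a shared kinase pathway, but you are following a labelled receptor, and your unstimulated controls already measure its basal uptake.

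Now consider the cost. Removing amino acids induces autophagy within tens of minutes, and removing serum alone can do so more gradually over an hour or two. That recruits ATG16L1 to forming autophagosomes and changes traffic through the recycling endosomes that supply some of their membrane. Your WD40 deletion should retain most canonical autophagy, but you cannot assume that all five lines will redistribute their protein or membranes equally. Early endosomes turn over in minutes, so two hours allows many rounds of traffic in which to change the surface receptor pool. A variant could then resemble the deletion because of how it handles starvation. Matched expression would not protect you from that, and neither would blinding or the overlap estimate.

Could full medium cause trouble of its own? Fibroblasts that are not overcrowded will use only a small fraction of the glucose and amino acids in two hours, so depletion is unlikely. A fresh feed can briefly stimulate ruffling and fluid uptake, but that should largely settle before labelling. The spell on ice also disturbs trafficking, though every line gets it and your zero time point shows where each begins.

So keep them fed. I am confident that starvation offers you little, although less sure how much it would distort the comparison. Write that two hours before labelling, subconfluent cells receive fresh, prewarmed complete medium with the usual serum and remain at 37 °C until they go on ice. Use that same complete medium for the warm chase, with or without IL-10, so the cytokine is the only difference between stimulated and control cells.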